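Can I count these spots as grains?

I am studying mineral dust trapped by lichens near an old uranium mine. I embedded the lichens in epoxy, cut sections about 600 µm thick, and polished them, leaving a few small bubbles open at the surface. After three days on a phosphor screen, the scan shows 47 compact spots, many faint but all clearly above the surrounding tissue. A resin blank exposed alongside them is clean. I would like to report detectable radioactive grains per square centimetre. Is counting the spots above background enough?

Yes, count the spots above background and divide by the area of lichen examined. Set one detection threshold from the scatter in your blank and in spot-free tissue, apply it to every section, and count each separate spot once.

Thick, bubbly sections would be a concern in a high-voltage gas detector. There, surface air pockets in sections thicker than about 100 µm can make weak, nonradioactive hotspots, probably by charging and discharging. Users of those instruments need to plot each spot's counts against time, since real grains stay steady, pockets climb for hours before levelling off, and dust signals fade.

You used a phosphor screen, which passively stores energy from radiation and puts no electric field across the sample. Your bubbles have nothing to make them discharge, so they give you no reason to thin the sections or repeat the exposure.

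Report the density with your threshold, exposure time, and section thickness. Keep the word "detectable", because weak or buried grains can be missed, and uranium alphas escape from only about the top 20 µm.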